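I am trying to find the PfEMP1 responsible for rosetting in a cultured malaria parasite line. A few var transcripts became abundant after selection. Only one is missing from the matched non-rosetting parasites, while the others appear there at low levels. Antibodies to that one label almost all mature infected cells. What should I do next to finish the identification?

Keep every abundant, enriched transcript, including those your non-rosetting parasites express weakly. A cell may display two variants, so your favorite could be exclusive and stain almost everything while merely accompanying the adhesin. Few cultured lines support this idea, although two-color staining lets you look for it.

Express NTS-DBLα from all candidates in one round. Compare binding to uninfected erythrocytes, raise IgG against each, and compare rosette disruption alongside irrelevant-variant controls. Accept the variant whose staining, binding and disruption agree. Extra constructs cost far less than a second immunization campaign.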